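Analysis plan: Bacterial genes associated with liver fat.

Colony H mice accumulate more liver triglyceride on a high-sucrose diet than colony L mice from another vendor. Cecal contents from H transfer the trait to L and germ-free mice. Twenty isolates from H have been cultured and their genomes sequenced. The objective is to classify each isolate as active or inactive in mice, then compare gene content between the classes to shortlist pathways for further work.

Every successful transfer so far has involved a complete community. Nothing yet shows that L or germ-free mice can respond to a single isolate, which may require partners that both lack. Screening in them could put true drivers in the inactive class and make the relevant genes appear unrelated to activity. Labels will therefore come from adding isolates back to antibiotic-treated H mice.

We will first pilot antibiotics, beginning with 0.25 g/L vancomycin in drinking water for two weeks. An acceptable regimen must abolish excess liver fat throughout the post-withdrawal study period. Sequencing must show candidate depletion with part of the community preserved, since loss of partners would also corrupt the labels.

After withdrawal, each group will receive one isolate daily for eight days, followed by the diet. Daily doses will be 200 µL per mouse by gavage, prepared by pelleting 10 mL of 48-hour anaerobic culture and resuspending it in 1 mL of saline.

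All controls will be H mice. They will comprise untreated animals given saline, treated animals given saline (baseline), treated animals given an unrelated commensal, and treated animals given the pool.

We will estimate (isolate − baseline) / (untreated − baseline) for triglyceride, with intervals accounting for cage. Isolates clearly exceeding baseline will be active, provided the unrelated commensal does not. Those that engraft without meaningful restoration will be inactive, and the remainder unresolved. Fecal sequencing will assess engraftment and return toward untreated composition.

Active isolates will then be tested in L and germ-free mice. Failure will be annotated as context dependence without changing the label. Gene comparisons will exclude unresolved isolates, and no label will be inferred from a relative.

Because support for this design is narrow, hits will be repeated independently. If durable suppression proves impossible, we will test pools and leave-one-out mixtures in L mice, and single-isolate negatives will not count as inactive.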